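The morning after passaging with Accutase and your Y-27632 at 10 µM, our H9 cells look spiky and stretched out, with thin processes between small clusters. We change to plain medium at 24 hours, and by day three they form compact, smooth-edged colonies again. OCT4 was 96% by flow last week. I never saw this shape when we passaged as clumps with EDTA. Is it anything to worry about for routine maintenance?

No, that is the normal appearance of H9 cells in Y-27632. ROCK inhibition relaxes the actomyosin tension that keeps colonies compact, so cells spread out and extend thin processes, especially after dissociation to single cells. You didn't see it with EDTA because clumps keep their cell contacts and are usually plated without inhibitor. Compact colonies by day three and 96% OCT4 are what a healthy culture should give.

Carry on with 10 µM and removal at 24 hours, and judge morphology just before passaging. It would only deserve attention if spiky or flattened cells persisted several days after withdrawal, or OCT4 began to fall.

Repeated single-cell passaging does favor variants such as 20q11.21 gain, so check genetic integrity about every ten passages. If you don't need single cells routinely, EDTA clumps are gentler for maintenance, with Accutase kept for counted seeding.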